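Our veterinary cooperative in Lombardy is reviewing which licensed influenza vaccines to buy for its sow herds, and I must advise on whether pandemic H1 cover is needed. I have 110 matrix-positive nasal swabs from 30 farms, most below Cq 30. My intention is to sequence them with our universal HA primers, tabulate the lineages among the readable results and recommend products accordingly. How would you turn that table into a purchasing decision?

First make sure the table represents your farms. Universal primers validated largely on avian strains can leave most pig swabs unread, even strong ones, and may hide whole lineages. Replace them with four pooled pairs (0.2 µM per primer), individually matched to recent regional avian-like H1, human-like H1, pandemic H1 and H3, each spanning 180–230 bases across the cleavage site. About three quarters may then give sequence, a tentative figure to check in a pilot covering all four. Count farms per lineage and compare with vaccine coverage, treating untyped farms as unknown.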